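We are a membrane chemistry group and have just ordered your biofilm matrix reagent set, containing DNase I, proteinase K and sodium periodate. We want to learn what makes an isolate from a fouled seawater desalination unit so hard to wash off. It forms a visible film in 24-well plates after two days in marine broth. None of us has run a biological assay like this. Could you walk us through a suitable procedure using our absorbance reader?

Treat the films separately with each reagent, then stain what remains.

- Grow 1 mL per well of overnight culture, diluted 1:100, for two days. Include sterile broth blanks.
- Rinse gently with 3% saline.
- Treat triplicate wells for two hours with 1 mL of DNase (100 µg/mL in Tris, pH 7.5, with 5 mM magnesium and 1 mM calcium), proteinase K (100 µg/mL, same buffer) or periodate (10 mM in water, darkened). Include matching reagent-free and saline controls, since low salt alone can detach films.
- Rinse, dry and stain with 0.1% crystal violet for 15 minutes.
- Rinse thrice, dissolve in 1 mL of 30% acetic acid and read at 590 nm, diluting readings above 2.

Signal loss against controls implicates DNA, protein or polysaccharide, respectively. Repeat on three days. Proteinase K or periodate sometimes raises staining, possibly by loosening cells without detaching them. A rise doesn't exclude that polymer or prove growth, so check those films microscopically.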